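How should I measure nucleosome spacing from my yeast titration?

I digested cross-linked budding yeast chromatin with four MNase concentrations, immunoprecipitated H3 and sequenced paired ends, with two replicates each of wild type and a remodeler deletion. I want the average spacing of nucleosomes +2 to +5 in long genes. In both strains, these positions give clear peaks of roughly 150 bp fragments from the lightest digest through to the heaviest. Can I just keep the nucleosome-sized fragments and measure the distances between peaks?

Best answer: Yes, that is the right analysis for these nucleosomes.

A nucleosome-sized window misleads when the particles of interest are fragile, as many at promoters are. Even light digestion cuts those internally, so their DNA ends up under about 140 bp and their sites look empty. To find them, you would profile the lightest digest's short fragments, normalize that class to its own total and confirm that the signal fades with more enzyme.

Your +2 to +5 nucleosomes, however, give full-length peaks throughout the series. They survive digestion, so the usual window contains the particles you want to measure. Go ahead as follows.

1. Align the read pairs and inspect each library's length histogram. Keep fragments of 140–200 bp, checking that this window covers the mononucleosome peak.

2. Check that the replicates agree, then pool them within each strain and concentration.

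3. Reduce each fragment to its midpoint, which estimates the nucleosome center. Scale each track to counts per million retained fragments.

4. Align the same long genes in both strains on their +1 nucleosomes, oriented in the direction of transcription. Average the midpoint tracks and smooth them lightly.

5. Locate the +2, +3, +4 and +5 summits. Regress summit position in base pairs on nucleosome number. The slope is the average spacing.

6. Compare the strains at matched extents of digestion, because end trimming can shift apparent centers slightly. Repeat the fit in each replicate to see whether the difference between strains exceeds the variation between preparations.

If the difference has the same direction across the digests, you can be more confident that it reflects the chromatin itself. Report it as a change in population-average spacing. Adding short fragments would not improve this estimate, since at these positions they are mostly breakdown products of nucleosomes you have already located.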